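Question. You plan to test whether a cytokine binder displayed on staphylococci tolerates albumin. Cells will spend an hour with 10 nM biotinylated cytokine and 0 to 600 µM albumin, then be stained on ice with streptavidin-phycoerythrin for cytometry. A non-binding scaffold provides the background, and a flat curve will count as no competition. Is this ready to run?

Model answer. The criterion assumes that an overwhelmingly abundant ingredient leaves the assay itself alone. Yet slight effects become substantial in bulk. Iodixanol, added to collagen purely for optical clarity, stops it from gelling.

Here albumin outnumbers the cytokine up to 60,000-fold. Limited evidence shows that it can lift binders' signals, for uncertain reasons, so a flat curve might be a lift cancelling partial competition.

The plan is therefore incomplete. Non-binders stay at background, and subtracting them leaves the lift in place. At every albumin concentration, include an unrelated protein that binds the cytokine but not albumin. Its curve is the no-competition baseline, even if it climbs, and the candidate should be judged against it.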